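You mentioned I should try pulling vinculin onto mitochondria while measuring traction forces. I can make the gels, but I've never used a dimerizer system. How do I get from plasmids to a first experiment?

Start with the rapamycin system and get recruitment working on glass. You need a mitochondrial FRB anchor, such as MitoTrap, fluorescent FKBP-vinculin, and fluorescent FKBP alone as a control. Check Addgene, and choose colors distinct from your beads. Use vinculin-null or depleted cells with a resistant construct, since untagged vinculin will stay at adhesions and carry force.

Transfect at about 2:1 anchor to cargo and image the next day, choosing cells with bright anchor and modest vinculin. Record a baseline, add rapamycin in warm medium to 200 nM, and image every 30 seconds. The control should move within minutes. Vinculin must first leave adhesions, so allow 30 to 60 minutes and measure adhesion intensity. If only the cytosolic pool moves, try more anchor and a longer wait.

Then plate sparsely on fibronectin-coated gels of around 10 kPa. Image cells and beads every two minutes, for ten minutes before rapamycin and an hour afterward. Finish with SDS or trypsin for the relaxed bead reference. Add liquids gently, because nudging the dish spoils registration.

Include DMSO and rapamycin-without-anchor controls, since rapamycin also inhibits mTOR. If that affects traction, use AP21967 with the FRB T2098L mutant. Recruitment is effectively irreversible, so prepare one gel per run.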